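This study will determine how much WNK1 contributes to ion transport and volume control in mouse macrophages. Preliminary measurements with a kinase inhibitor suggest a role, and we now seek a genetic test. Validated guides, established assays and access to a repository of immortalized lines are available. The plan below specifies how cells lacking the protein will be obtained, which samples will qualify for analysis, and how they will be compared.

Standard practice is to edit and clone a wild-type line, but this is likely to recover only cells with a working Wnk1 allele. Complete loss favors ion depletion and NLRP3 activation, which probably eliminates the desired cells during expansion.

We will consequently request an NLRP3-deficient parent, with ASC or caspase-1 deficiency as acceptable alternatives. After delivering Cas9-GFP and exon 1 guides, we will sort and genotype 30–40 clones, anticipating about six to eight nulls. Only clones with both alleles disrupted and no detectable protein will count as knockouts. Heterozygotes will be excluded.

The main contrast will be between nulls and control clones of identical parentage, with the clone as the unit of analysis. Propidium iodide will identify dying cells whose swelling could resemble defective regulation. Questions involving inflammasome signaling will be addressed in uncloned, floxed Wnk1 CreERT2 cultures, expanded first and tested promptly after 48 hours of 4-hydroxytamoxifen alongside treated controls.

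Neither the expected yield nor the mechanism is firmly established. Our first observed null fraction will set the size of further screens.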